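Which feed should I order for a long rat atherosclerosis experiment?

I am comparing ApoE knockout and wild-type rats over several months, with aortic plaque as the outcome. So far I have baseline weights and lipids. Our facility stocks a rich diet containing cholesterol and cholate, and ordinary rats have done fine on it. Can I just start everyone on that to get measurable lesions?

Best answer: Read the label first. If it is a Paigen diet with roughly 21% fat, 1.25% cholesterol and 0.5% cholic acid, you could lose all your knockouts in under two weeks, apparently to lung edema. Ordinary rats clear lipoproteins much better and manage on it for months, so their health is no reassurance. Knockouts may simply be found dead, without useful warning from weights or liver tests.

They are hypercholesterolemic even on chow, which may be all you need. Otherwise, do this:

1. Give a few knockouts something gentler, such as Western diet without cholate, for a minimum of four weeks. Leave the others on chow.
2. Look at breathing and activity morning and evening, starting immediately. Euthanize any rat whose breathing is labored.
3. Run lipids beforehand, at about five days and every week. Pull the feed if they keep shooting up.
4. Necropsy casualties promptly, using frozen sections for fat staining. Abandon the diet if you find edema or emboli.

Not every lab sees these deaths, so test your own colony, and keep monitoring after the pilot.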